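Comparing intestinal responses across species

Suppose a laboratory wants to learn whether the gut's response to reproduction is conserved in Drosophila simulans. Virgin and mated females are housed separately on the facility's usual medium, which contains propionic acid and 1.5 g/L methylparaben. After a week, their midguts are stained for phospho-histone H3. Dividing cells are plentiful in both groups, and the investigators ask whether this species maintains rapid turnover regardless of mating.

Examine the food in the virgin vials before proposing a species difference. Preserved medium can still acquire a slimy microbial coating, and virgin cultures seem prone to it because they lack burrowing larvae, although that explanation is an inference. Microbial stress can multiply gut mitoses severalfold. A direct comparison may therefore set one stimulated group against another and miss a real response to mating.

Keep a few vials of virgins under the intended conditions and look each day for a shiny or mucous layer. If one forms, raise methylparaben (Nipagin) to about 3 g/L for both groups, keep the solvent equal, and replace vials at least every second day. The dose comes from bench experience with D. melanogaster, so verify that D. simulans survives and lays normally and that the coating disappears. The preservative can also alter gut microbiota.

Next, run both groups under the old and new conditions, treating each vial as a replicate. If virgin counts drop and a mating difference appears, husbandry probably explains the original similarity. Where food stays clean and virgin counts are low, the ordinary recipe is sufficient.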